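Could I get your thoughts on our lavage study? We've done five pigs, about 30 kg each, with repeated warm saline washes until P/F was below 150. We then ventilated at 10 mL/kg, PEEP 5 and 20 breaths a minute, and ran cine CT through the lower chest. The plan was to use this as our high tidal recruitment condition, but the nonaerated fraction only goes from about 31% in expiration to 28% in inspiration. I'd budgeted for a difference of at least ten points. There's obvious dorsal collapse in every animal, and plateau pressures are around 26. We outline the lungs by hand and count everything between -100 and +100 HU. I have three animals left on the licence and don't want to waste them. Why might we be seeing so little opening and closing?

Most likely the dorsal lung is staying collapsed throughout the breath. A plateau of 26 often won't reopen it, while PEEP 5 and a short expiration keep much of the unstable lung from closing. Three points is plausible at those settings, and a low P/F doesn't guarantee tidal recruitment.

Before using another pig, check whether the analysis is hiding some. Calculate nonaerated mass, weighting each voxel's volume by (1 + HU/1000), and report grams as well as percentages, since incoming air alone lowers a voxel fraction. Look at the -500 to -100 HU band too, because thick slices blend small collapsed patches into it. Check that your frames catch the true extremes, ideally with rotations of 0.5 s or less, and that the anatomy matches, as the base slides through a fixed slice. In pigs, inspiration can bring in denser lung from nearer the hila and hide a little recruitment, though probably not seven points. That gradient isn't always present, so check whether adjacent slices get denser cranially.

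In the next animal, take whole-lung scans during 5 s holds at end expiration and end inspiration, then at PEEP 0 and at 40 cmH2O. A large difference between the ordinary holds but not on cine points to timing or slice position. Clearing only at 40 means you need more inspiratory pressure, and extra collapse at zero means you need less PEEP. Little clearing at 40 suggests flooding or consolidation, so drain retained saline and recruit again.

Then recruit and try PEEP 0 to 2, a plateau of 30 to 35 (often 15 mL/kg or more) and 10 breaths a minute at I:E 1:1, which gives time for both opening and closing. Run cine after five to ten minutes and measure it before moving on. Stay within your licence limits, have a vasopressor ready, and agree stopping points for hypotension and desaturation, watching for pneumothorax.

If that still gives only a few points, use each remaining pig as its own control across your lowest and highest recruitment settings, and treat recruitment as a continuous variable. Repeating your original setting in each keeps the first five comparable.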